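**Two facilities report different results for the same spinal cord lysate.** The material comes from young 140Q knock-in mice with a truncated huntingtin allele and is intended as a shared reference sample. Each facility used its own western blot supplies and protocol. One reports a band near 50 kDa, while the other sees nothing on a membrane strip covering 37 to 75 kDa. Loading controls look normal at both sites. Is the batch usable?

Such disagreements can arise from intact samples, because seeing scarce exon 1-sized huntingtin depends on the antibody, membrane and gel. The polyglutamine antibody 1C2 may miss it in spite of the expansion, and PVDF may lose it. A 140Q fragment that migrates near 50 kDa on Tris-glycine gradients can also run near 100 kDa on Tris-acetate, outside the strip.

Before discarding the batch, have both sites follow one procedure.

1. Separate sonicated whole lysate on a Tris-glycine gradient, next to wild-type cord and a repeat-matched exon 1 transgenic control.
2. Blot onto uncut nitrocellulose, including the stacking region.
3. Detect soluble fragment and aggregates with mEM48, trying 1:50 first.
4. Use the control to find the band, even if the allele predicts a much larger protein.
5. Require its absence from wild type, since the original 50 kDa signal could be mouse IgG heavy chain.

These recommendations come from brain and have not held uniformly across laboratories. Verify them for cord by running each site's old conditions in parallel. A specific band at both sites supports keeping the batch.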